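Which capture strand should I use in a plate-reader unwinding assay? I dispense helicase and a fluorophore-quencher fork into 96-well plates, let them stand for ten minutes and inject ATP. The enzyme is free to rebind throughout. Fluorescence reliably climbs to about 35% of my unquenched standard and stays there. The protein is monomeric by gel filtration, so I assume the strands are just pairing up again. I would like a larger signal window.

Try changing what you inject before ordering anything. In half the wells, preincubate helicase with ATP and magnesium, then inject the fork. Keep your present sequence in the rest, with identical waiting times and final concentrations, and compare the plateaus. Meeting ATP first can roughly double the yield, even for a monomer, so 35% does not establish reannealing. A capture strand might also tie up your enzyme. Support for this comes from a single helicase, which is why you need both sets of wells. If they match, pursue reannealing, inactivation or ATP depletion.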